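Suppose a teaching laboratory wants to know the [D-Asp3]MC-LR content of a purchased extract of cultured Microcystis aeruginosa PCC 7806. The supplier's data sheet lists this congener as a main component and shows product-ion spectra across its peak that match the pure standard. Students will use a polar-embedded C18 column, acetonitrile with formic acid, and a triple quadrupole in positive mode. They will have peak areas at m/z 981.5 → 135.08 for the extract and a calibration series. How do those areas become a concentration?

Start with how the signal arises. The column delivers whatever elutes at the analyte's retention time. The first quadrupole passes ions of m/z 981.5, and the last passes the 135.08 fragment from the end of the Adda side chain. Every compound meeting all three conditions contributes, so:

Area = background + (analyte response × analyte concentration) + signal from overlapping isomers.

Ordinary calibration gives the right answer when the last term is negligible. In some samples it is not. The dmAdda variants lack a methyl on the Adda backbone, whereas the analyte lacks one at residue 3. They therefore have the same mass and the same intact Adda terminus, and they overlap the analyte on polar-embedded C18.

Fragments spanning only one of those two sites differ by 14 Da. The analyte gives 539.3, 375.2 and 599.4, while the variants give 553.3, 361.2 and 585.3. If the second set rose together under an extract's peak, beyond anything in the standard, you would report summed isomers until a selective transition was validated.

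Here the material is cultured PCC 7806, in which the variants are undetected. The analyte is abundant, and the spectra across this extract's peak already match the standard. The last term drops out, leaving the usual straight line.

1. Run a blank, the calibration series and the extract under the same conditions, diluting the extract into the calibrated range.
2. Confirm the retention time and the analyte's three fragments against the standard.
3. Integrate the 981.5 → 135.08 peak in each run.
4. Fit the standards to area = slope × concentration + intercept.
5. Calculate extract concentration = dilution factor × (area − intercept) / slope, with your normal checks for matrix effects.

There is no reason to move to weaker fragments for this extract. Quantify on 135.08 and report the result as [D-Asp3]MC-LR.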